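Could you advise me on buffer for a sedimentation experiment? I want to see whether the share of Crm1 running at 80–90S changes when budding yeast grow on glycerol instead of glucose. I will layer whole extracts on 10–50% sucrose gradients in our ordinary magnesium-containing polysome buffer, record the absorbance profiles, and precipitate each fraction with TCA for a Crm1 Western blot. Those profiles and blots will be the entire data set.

Your polysome buffer is the right choice. Crm1 gives trouble in bead pulldowns, where Tris/acetate/magnesium/Triton buffer can yield no detectable pre-ribosomes and a phosphate/NP-40 buffer is the first alternative to try. You are following it solely by sedimentation, and some Crm1 remains in 80–90S complexes under ordinary gradient conditions. You also need magnesium to keep the particles intact, which the EDTA in the phosphate recipe would work against. Load equal A260 units, express the 80–90S signal as a share of total Crm1 for each carbon source, and run the gradients as planned.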